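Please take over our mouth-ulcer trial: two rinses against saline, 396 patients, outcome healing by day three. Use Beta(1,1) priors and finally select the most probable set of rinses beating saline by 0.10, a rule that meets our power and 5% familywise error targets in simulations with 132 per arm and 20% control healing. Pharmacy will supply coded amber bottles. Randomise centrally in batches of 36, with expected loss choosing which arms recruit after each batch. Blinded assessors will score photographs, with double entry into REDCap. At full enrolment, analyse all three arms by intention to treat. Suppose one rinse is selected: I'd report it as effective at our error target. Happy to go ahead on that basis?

The claim I would have to defend is the 5% familywise error rate, so I am tracing what could disturb it. Taste might reveal a rinse despite the amber bottles, but blinded scoring of photographs limits the effect on assessment. Beta(1,1) priors contribute little at these sample sizes, and their influence is already included in your simulations. So is the multiplicity from comparing two rinses with one control. Healing by day three is also quick enough to inform decisions between batches.

What troubles me is that the simulations used 132 patients per arm, while the trial lets expected loss decide which arms recruit after every 36. With eleven batches, there are up to ten opportunities for outcomes to change allocation. The total remains 396, but the arm sizes become dependent on the results.

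Suppose saline does badly by chance early on and its recruitment is paused. Its low estimate then has less opportunity to recover, flattering both rinses. Likewise, a rinse paused after a lucky run keeps its inflated estimate. Other paths could reduce false selections, so I cannot tell the net size or direction of the change without simulating it.

Does the Bayesian analysis rescue this? The posterior remains valid under its model when allocation depends on observed outcomes, but the frequency of false selections still depends on the design. Analysing all three arms by intention to treat at full enrolment does not restore the missing patients or the simulated error rate.

I would make one change before recruiting: drop the expected-loss allocation and randomise twelve patients to each arm in every batch, giving the 132 per arm you calibrated. I am confident that the existing simulations do not establish error control for the adaptive version. With fixed allocation, you could report a selected rinse as effective at your target, under the simulated assumptions, including 20% control healing.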